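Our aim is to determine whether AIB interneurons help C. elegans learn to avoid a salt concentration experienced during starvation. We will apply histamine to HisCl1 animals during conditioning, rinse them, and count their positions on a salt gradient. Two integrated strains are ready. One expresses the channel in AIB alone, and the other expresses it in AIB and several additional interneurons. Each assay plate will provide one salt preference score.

Both strains will go forward, and normal learning in the AIB-only strain will not end the investigation. Parallel neurons could mask the loss of AIB, or its inhibition could be incomplete.

We will first fit score = conditioning + histamine + conditioning × histamine for each strain. Untreated animals must learn, and mock-conditioned animals must navigate normally after histamine.

If the wider strain is impaired, the central experiment will return AIB to service within it. We will coinject equal concentrations of sense and antisense HisCl1 plasmids under a promoter that overlaps its pattern only in AIB. These animals will be assayed beside siblings lacking the knockdown array. Stronger learning on histamine will indicate that AIB participates in the affected circuit, without showing that it acts alone. Since interfering RNA can spread, matching constructs against the GFP marker must darken AIB and leave its neighbors fluorescent.

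This strategy is borrowed from butanone learning, and compensation may differ for salt. Should independent AIB-specific drivers impair learning by themselves, the knockdown will become a secondary check.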